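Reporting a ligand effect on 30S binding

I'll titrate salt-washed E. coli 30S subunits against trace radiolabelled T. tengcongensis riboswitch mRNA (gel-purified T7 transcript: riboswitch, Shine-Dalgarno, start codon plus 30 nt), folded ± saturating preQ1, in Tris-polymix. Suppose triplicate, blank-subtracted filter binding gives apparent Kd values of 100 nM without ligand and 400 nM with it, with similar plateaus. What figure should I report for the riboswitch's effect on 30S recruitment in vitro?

Starting with the transcript, you have left most of the coding region behind, which would matter if that removed ribosome contacts. However, the 30S footprint extends only about 15 nucleotides beyond the start codon, so your 30 cover it comfortably. Distant sequence could alter folding, but it would have to affect the two ligand states differently to change your ratio, and nothing here suggests that.

The RNA then binds subunits or stays free, and some complexes may be lost during filtration. Similar plateaus argue against a large ligand-dependent loss, while your blank accounts for free RNA sticking to the filter. Inactive subunits would inflate both apparent Kd values by the same factor, which cancels, and trace RNA will not appreciably deplete the active ones.

I would report that saturating preQ1 weakens apparent 30S affinity for this construct fourfold, from 100 to 400 nM, equivalent to roughly 0.8 kcal/mol. Give the buffer, temperature and fitted uncertainty. Describe it as an affinity change, since the effect on occupancy depends on 30S concentration: it approaches fourfold at low concentrations, is 2.5-fold at 100 nM and disappears at saturation.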